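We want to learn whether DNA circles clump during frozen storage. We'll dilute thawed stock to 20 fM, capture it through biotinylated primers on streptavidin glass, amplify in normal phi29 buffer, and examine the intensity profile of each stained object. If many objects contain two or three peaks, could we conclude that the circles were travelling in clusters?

Chance overlap is the familiar objection, but 20 fM is far below the concentration at which spots crowd together. The harder issue is reading the number of molecules from an object's outline. One long polymer lying along a surface can bunch in several places and pass for a group.

Single circles give just such objects on these slides in normal buffer, probably because the lengthening DNA sticks down. You would see apparent clusters even in a perfectly dispersed stock, and might wrongly blame the freezer.

First make one circle give one spot by amplifying in 15% PEG 4000, which does this far better than compaction oligonucleotides. Use 15 µl of 50% stock in each 50 µl, for two hours at 37 °C. Individual products will be bright and round, and will stay so after washing. Then compare thawed with never-frozen circles, both amplified with PEG, before attributing any remaining clusters to storage.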